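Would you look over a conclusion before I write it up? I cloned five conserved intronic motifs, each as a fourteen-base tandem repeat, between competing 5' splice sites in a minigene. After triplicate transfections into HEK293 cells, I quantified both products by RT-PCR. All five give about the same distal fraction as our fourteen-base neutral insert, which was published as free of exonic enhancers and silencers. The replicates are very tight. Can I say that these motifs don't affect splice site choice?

For now, say that they are indistinguishable from that insert and that their activity is unresolved. An exonic screen can leave intronic elements in place. If your control suppresses the intron-proximal site, five real suppressors could all look inactive, however tight the replicates.

1. Check the control and its cloning junctions against conserved intronic motifs, including every family member, as well as exonic enhancers and silencers.
2. Build six to nine unrelated fourteen-base controls, screen them likewise, and transfect each in triplicate alongside your candidates. This matters most, because sequences can shift splicing without a recognized motif.
3. Calculate distal / (distal + proximal). Reclassify controls that both contain a motif and move as it predicts, disclose this, and plot unexplained outliers too.
4. Run t tests against the remaining controls' mean at p below 0.01, and compare effect sizes with the variation among those sequences.
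5. See which calls survive against the most suppressive control left.

Suppression is the likelier bias, but the evidence is limited and context matters. Your original insert's position within the panel will show its bias here.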